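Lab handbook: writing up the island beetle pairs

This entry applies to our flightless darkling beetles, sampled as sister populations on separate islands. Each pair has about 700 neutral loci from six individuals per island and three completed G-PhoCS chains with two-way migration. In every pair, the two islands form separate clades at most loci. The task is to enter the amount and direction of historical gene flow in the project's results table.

Migration estimates can change size and direction between runs when Nm exceeds about 1, probably because the populations are nearly panmictic. Islands that form separate clades at most loci are strongly isolated, so use standard reporting.

1. Remove burn-in and confirm that the chains mix and agree. This catches ordinary convergence failures.
2. Reverse any print scaling, because the conversion requires the actual mutation-scaled migration rate M and population size θ.
3. Compute Nm(A to B) = M(A to B) × θ(B) / 4 for every sample, and likewise for B to A. Use the destination's θ, since Nm counts arrivals there. Expect values far below 1.
4. Enter each chain's medians and 95% credible intervals under their stated directions. Distinct island lineages make the origin of migrant ancestry traceable, so extra simulations are unnecessary.
5. Call flow asymmetric when the interval for the difference between directions excludes zero. For rates concentrated near zero, give an upper bound, because those islands may have exchanged nothing.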